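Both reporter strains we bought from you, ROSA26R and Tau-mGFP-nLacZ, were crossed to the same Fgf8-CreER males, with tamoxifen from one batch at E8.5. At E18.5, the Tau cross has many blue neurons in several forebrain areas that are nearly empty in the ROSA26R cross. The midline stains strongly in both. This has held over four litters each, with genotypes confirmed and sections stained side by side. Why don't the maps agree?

Most likely ROSA26R is undercounting. It labels most adult forebrain neurons with some drivers but can miss neurons in the Fgf8-CreER lineage, and your matched crosses argue against Cre timing. The cause is uncertain, so check these possibilities.

1. Tau drives strong neuronal expression and concentrates β-galactosidase in nuclei, whereas ROSA26R's cytoplasmic signal may be faint or absent in these neurons. Lighter fixation and overnight staining, or antibody detection, may help.
2. The loci may recombine at different Cre levels. The Fgf8-rich midline would trigger both, while weakly expressing cells trigger only the easier one. More tamoxifen may narrow that gap.
3. Less likely, the Tau reporter is recombining without tamoxifen, so the extra cells aren't dated to E8.5.

Restain spare ROSA26R sections first, and run one oil-only Tau litter. Recovered neurons indicate detection, blue oil controls indicate leak, and neither suggests recombination threshold or absent ROSA26R expression. If controls are clean, use the Tau map for neurons, with Ai14 as an independent check. Keep ROSA26R for progenitors, which Tau misses, but don't read its blank areas as receiving no neurons.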